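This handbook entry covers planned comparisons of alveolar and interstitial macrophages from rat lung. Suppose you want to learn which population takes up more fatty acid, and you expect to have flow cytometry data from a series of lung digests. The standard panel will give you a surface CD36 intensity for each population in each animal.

1. Test CD36 before relying on it, because it can invert uptake rankings. In naive mouse peritoneum, MHCII+CD206+ macrophages display less than F4/80-high residents but absorb more fluorescent fatty acid.
2. Divide digests from a few rats between cold CD36 staining and BODIPY C16 uptake (20 minutes, 37 °C), so both readouts describe the same samples.
3. Subtract each population's dye-free signal, since autofluorescence differs.
4. Compare the rankings within each rat to exclude variation between animals. Where they agree, accept CD36 as an approximate guide under these conditions. Otherwise, report the BODIPY C16 results.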